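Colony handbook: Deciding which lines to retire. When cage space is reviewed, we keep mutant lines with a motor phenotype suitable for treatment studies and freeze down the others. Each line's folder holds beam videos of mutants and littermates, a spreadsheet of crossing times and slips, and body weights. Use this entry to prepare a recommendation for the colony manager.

Never retire a line on the spreadsheet alone. Mice with a mild deficit sometimes haul themselves along a beam as fast as controls walk it, so a useful model can look unaffected.

1. Confirm that testing was adequate. Look for two days of training and three filmed trials per diameter, widest first, over a range piloted in controls, such as 12, 10, 8 and 6 mm. Fill any gaps, because some lines separate only at middle diameters and others only at the narrowest.

2. Rescore every video with genotype concealed and criteria agreed beforehand. This is the step most likely to change the decision. Enter "walk" for paws stepping on top with the belly clear, "crawl" for belly dragging or side clasping, and "fail" for falls, jumps or rescues. Refilm if the belly or hindlimbs are hidden.

3. Work out walks divided by attempts for each mouse. Failures stay in the total so that the poorest performers still count.

4. Run Fisher's exact test at each diameter on the numbers of mice that did and did not walk most trials. This counts each animal once. Set the threshold at 0.05 divided by the number of diameters.

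5. List times and hindlimb slips over the same central 70 cm under each style. A clinging mouse may have fewer chances to slip, so low counts need context.

6. Set crawled times beside walked times from the same beam. Masking rests on evidence from a single line, and results elsewhere are mixed, so check each of ours.

7. Review weights and run a hanging wire test, since bulk or weakness could cause crawling. Follow up promising lines on a horizontal ladder, examining short steps, interlimb coordination and irregular timing, because missteps and speed can be normal there too.

8. Recommend keeping lines with a confirmed walking deficit, even at normal speed. Retire a line as having no detected impairment only when style, failures, slips and times all resemble controls on challenging beams.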